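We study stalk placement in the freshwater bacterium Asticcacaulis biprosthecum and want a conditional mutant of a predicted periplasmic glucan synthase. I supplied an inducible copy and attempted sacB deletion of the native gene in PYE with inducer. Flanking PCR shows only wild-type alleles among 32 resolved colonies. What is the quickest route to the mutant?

Change the construction medium before genotyping anything else. Repeat the exchange in parallel in PYE and a defined medium that supports your wild type, keeping inducer present from recovery through patching. Screen about 24 resolved colonies from each. Caulobacter OpgH depletion strains should be built in M2G minimal medium because construction can fail in low-osmolarity PYE, although the finished strains grow normally there with inducer. If your mutants are likewise being lost, extra PCR will hardly help. This is unproven for your species, and the parallel builds will check it.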